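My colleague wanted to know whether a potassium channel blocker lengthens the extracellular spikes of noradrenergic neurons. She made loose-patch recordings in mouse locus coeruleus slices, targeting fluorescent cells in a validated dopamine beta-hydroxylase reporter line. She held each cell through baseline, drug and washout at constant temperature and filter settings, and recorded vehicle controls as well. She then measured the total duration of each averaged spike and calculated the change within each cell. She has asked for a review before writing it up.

Her measurement suits her question, and she should go ahead with it.

Absolute duration causes trouble when it is used to decide which unidentified pontine units are noradrenergic. An ordinary spike that is slow throughout can be as wide as a noradrenergic one, and dividing the time to the trough by the length of the first phase helps to separate them. Here the cells were chosen by a validated fluorescent reporter before any spike was measured. Width had no part in identifying them, and each neuron serves as its own reference.

She wants to know whether spikes get longer, so milliseconds are the right outcome. A ratio would cancel any uniform lengthening and could conceal the effect she is testing. She also has no reason to exclude a fluorescent cell for lacking a notch.

She should apply the same onset and endpoint rules in every condition, compare the within-cell changes between drug and vehicle, and account for cells taken from the same mouse. The report should give the mean change, its confidence interval and the extent of recovery during washout.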